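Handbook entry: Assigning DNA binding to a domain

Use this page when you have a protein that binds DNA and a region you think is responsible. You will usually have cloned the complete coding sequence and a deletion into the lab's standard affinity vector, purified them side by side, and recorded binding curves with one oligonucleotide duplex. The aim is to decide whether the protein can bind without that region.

1. Predict DNA-contacting residues along the entire protein, ends included, so that tags can be kept clear of them.
2. **Compare both proteins untagged.** Remove the cleaved tag, protease and residual fusion. This matters most, because a shared tag can obstruct a surface that becomes critical only after deletion. If you cannot cleave, test both proteins tagged at each end in turn.
3. **Vary the DNA length.** Use labelled 20, 40 and 60 bp duplexes at about 1 nM, with matched buffer and GC content. Longer DNA permits extra contacts and can reverse which protein binds better.
4. Calculate R = KD(deletion)/KD(complete), then R(tagged)/R(untagged) at each length. A departure from one beyond replicate error shows that the tag changes the deletion's effect. Prefer the untagged value.
5. Check oligomeric state, because the deletion may also disrupt dimerization.
6. Reserve "required" for binding lost under all conditions. Weaker binding supports only "contributes".

Evidence for this artefact is narrow, and step 4 tests whether it affects you. Skip further tag controls if untagged proteins already agree.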